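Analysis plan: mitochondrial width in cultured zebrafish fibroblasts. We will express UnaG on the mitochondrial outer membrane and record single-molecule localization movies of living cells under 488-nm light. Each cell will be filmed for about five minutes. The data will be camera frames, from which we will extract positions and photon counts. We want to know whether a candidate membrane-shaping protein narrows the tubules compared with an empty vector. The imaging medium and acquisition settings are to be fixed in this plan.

We will image both groups with glucose oxidase, catalase and bilirubin together, although the cells are alive. Aerated medium seems gentler, but it costs the photons that a width measurement needs. UnaG darkens mainly through photo-oxidation of its bound bilirubin and recovers by binding a fresh molecule, so blinking continues when oxygen is scavenged. With glucose oxidase, the isolated protein switches off about five times more slowly, and molecules in fixed cells are brighter. We will not assume gains of that size in live cells.

1. We will prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin.

2. We will illuminate at about 300 W/cm², without ultraviolet activation. Prolonged exposure at this intensity immobilizes unprotected Cos7 cells, whereas in this medium they survive more than 3 hours after up to 15 minutes of it.

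3. Because that protection may not extend to fish cells, we will follow movement, shape and viability after the five-minute dose, alongside unilluminated cells in the same medium and in ordinary medium. Mitochondria consume oxygen and survival does not establish normal physiology, so we will also check whether the medium itself changes their shape.

4. We will inspect the frames for overlapping spots. If we find them, we will try less bilirubin first, accepting slower acquisition. We will not omit it, since moving tubules would blur during the long recording, and we will not tune blinking by admitting oxygen.

5. We will track localization counts through each movie, because recovery slows over repeated cycles, and compare widths over matching time windows.

Unless the cells tolerate the medium poorly or tubule shape proves to depend on oxygen, all width measurements will be made with the enzymes and bilirubin.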